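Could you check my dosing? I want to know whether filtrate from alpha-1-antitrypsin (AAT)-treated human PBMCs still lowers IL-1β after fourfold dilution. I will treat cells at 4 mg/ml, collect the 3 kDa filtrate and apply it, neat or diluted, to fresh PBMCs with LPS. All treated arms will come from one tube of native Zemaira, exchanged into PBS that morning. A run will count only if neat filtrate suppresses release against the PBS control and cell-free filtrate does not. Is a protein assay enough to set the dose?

Yes, it is. Protein concentration becomes a poor guide when the product or its handling varies. Native Zemaira yields filtrate that lowers LPS-induced IL-1β release, whereas the same mass of oxidized Zemaira, Prolastin, recombinant or affinity-purified AAT yields no detectable suppression. A substitute would therefore need a pilot beside Zemaira.

Your treated arms all trace back to one tube, and your acceptance rule confirms its activity in each run. Differences between preparations cannot enter your dilution comparison. Measure the protein, dose at 4 mg/ml and go ahead.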